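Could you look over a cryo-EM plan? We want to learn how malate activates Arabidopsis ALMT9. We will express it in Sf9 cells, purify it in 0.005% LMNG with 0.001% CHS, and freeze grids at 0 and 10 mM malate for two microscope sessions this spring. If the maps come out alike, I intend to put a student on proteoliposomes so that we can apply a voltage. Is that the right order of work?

Leave out the cholesteryl hemisuccinate (CHS), from solubilization onward, before anyone starts on liposomes. In detergent-purified ALMT9, its succinate group occupies malate sites at the pore entry and exit, even at 10 mM malate. Your recipe gives the same lipid-plugged classes with and without ligand, so a match would be poor grounds for blaming voltage.

1. Extract in 2% dodecyl maltoside and exchange into 0.005% LMNG, both free of CHS.
2. Finish one portion in 10 mM malate and another without malate.
3. Process both equally, using symmetry expansion and repeated classification without alignment.
4. Sort on density in the pore and its side openings, the fenestrations, because plugged and unplugged backbones can be almost identical.

In malate, expect a narrow and a wide unplugged class, with over two thirds of particles still plugged. Better resolution and deeper sorting may account for some of that gain. Credit malate only if your matched control supports it, and don't equate unplugged with conducting. Give both spring sessions to the CHS-free pair.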